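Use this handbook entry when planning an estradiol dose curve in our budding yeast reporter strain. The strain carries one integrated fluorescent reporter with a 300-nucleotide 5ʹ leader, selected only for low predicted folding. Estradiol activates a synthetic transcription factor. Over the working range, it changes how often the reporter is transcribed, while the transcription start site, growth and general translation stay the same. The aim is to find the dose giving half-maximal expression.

Most people would dose the existing strain and fit its fluorescence directly, and that is correct here.

Leader design becomes a concern when samples carry leaders of different lengths. In budding yeast reporters, stretching a predicted unstructured leader from 50 to 500 nucleotides lowers translation around eightfold or around twofold, with the smaller loss obtained by excluding repressive cytosine-rich motifs and keeping the cap end constant. Here every culture makes an identical leader and only transcription varies. Any effect of its motifs or cap end scales the whole curve equally and leaves the midpoint in place.

1. Start three cultures from separate colonies of the existing strain. Separate starters let you estimate variation between biological replicates.

2. Grow them to early exponential phase and divide each among the doses. Drawing a whole curve from one starter keeps its wells comparable.

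3. Add a serial dilution of estradiol spanning the working range, including a zero dose. Keep the solvent concentration equal so that only the inducer varies.

4. Incubate all wells for the same time, keeping them in exponential growth. Fluorescent protein needs time to accumulate and mature, so unequal timing would distort the curve.

5. Measure median fluorescence per cell by flow cytometry with fixed settings. Subtract the value for a strain lacking the reporter, because yeast has fluorescence of its own.

6. Fit each replicate to F = B + A × dⁿ/(Kⁿ + dⁿ). Here F is fluorescence, d is dose, B is basal signal, A is the induced range, n describes steepness and K is the half-maximal dose. A constant translation factor changes A and B without changing K.

7. Report K with its spread across replicates and the induction time, since the response depends on timing. Use that dose for half-maximal induction.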